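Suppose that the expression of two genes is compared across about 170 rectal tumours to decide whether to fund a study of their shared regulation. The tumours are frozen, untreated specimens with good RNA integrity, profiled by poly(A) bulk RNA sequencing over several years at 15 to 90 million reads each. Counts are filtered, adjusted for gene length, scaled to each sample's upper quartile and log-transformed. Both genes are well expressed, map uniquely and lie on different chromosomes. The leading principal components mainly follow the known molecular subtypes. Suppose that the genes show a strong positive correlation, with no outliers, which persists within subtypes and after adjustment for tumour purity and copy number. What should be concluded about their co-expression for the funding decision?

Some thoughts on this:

Several ordinary explanations already look weak. Unique mapping makes shared reads unlikely, and separate chromosomes exclude a common local amplification. Purity estimates are imperfect, but if cell mixture or subtype drove a strong correlation, removing even most of their influence should have weakened it noticeably. Good RNA integrity likewise limits the scope for degradation to bias poly(A) capture.

The scaling deserves more thought, because it only approximately makes libraries comparable. Both genes are divided by the same upper quartile, so any error in that number enters both log values with the same sign. Your depths span sixfold, or about 2.6 log2 units. If a tenth of that effect survived, both genes would shift together by about 0.26 units across the range. That is negligible for genes that vary severalfold between tumours, but appreciable for steadily expressed ones. High counts offer no protection, since they reduce the independent noise that would dilute a shared error.

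The years of sequencing could enlarge that remainder. Depth often changes alongside kits, instruments and library preparation, which affect transcripts differently according to length and base composition. One scaling factor per sample cannot correct this, and two similarly affected genes will rise and fall together. If each has a biological standard deviation of 0.2 log2 units, a shared technical component of 0.3 gives a correlation of 0.09 divided by 0.13, or about 0.7, with no biological link.

Such a pattern needs no outliers and would persist within subtypes and after both your adjustments. The principal components offer only partial comfort, because they summarise the largest variation across all genes, which need not be what drives this pair.

You should therefore treat biological co-expression as unconfirmed and defer funding for one reanalysis. I consider an artefact a real possibility, though I cannot say it is the likelier explanation. Recompute the correlation within sequencing batches or years, adjusting for log library size, and fund the study if it stays strong.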